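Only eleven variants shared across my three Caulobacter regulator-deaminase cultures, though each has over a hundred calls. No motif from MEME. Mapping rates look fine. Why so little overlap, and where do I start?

My best bet is that most calls are background deamination or sequencing noise, with real targets obscured by comparing exact positions. A tethered deaminase can hit different cytosines near the same site in each culture.

Start by checking what fraction of calls are C to T or G to A, assuming a cytosine deaminase.

- If most are, compare replicates by promoter or in 200 to 500 bp windows. Better overlap means your comparison was too strict. Scattered singletons suggest background, best judged against a deaminase-only control.
- If calls sit near your detection threshold, pool the positions and inspect raw counts in every culture. Many may be present but uncalled.
- If the spectrum is mixed, suspect artifacts. Require base and mapping quality of 30 and support on both strands.

Check the eleven against your parent strain too. Variants near 100% everywhere are probably inherited, especially if you mapped NA1000 against CB15 or the reverse.

Then rerun MEME on about 200 bp around reproducible, control-subtracted clusters, using a Caulobacter background model because the genome is about 67% GC.

If nothing clusters, deep sequence a known target promoter before buying more genomes. No enrichment there means checking fusion expression and function, then trying the other terminus or a condition that activates the regulator. If you induced for well over a day, also test that promoter at 12, 24 and 36 hours and harvest at the peak. Editing can fall with longer induction, probably because edited cells are outgrown.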